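When does a mutant tell you about the wrong function? One substitution that stops influenza polymerase from binding RNA caps makes it move faster in the nucleus. It also loosens contact with a host enzyme, which probably explains some of the speed. Another cap-binding mutant keeps that contact and moves normally. Collateral damage can make the targeted function look essential.

**Exercise**

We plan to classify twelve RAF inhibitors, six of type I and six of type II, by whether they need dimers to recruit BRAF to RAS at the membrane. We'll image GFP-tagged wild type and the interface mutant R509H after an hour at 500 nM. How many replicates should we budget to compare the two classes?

**Solution**

R509H, like the polymerase mutant, is trusted to have a single defect. Its counterpart to the lost host contact is weakened drug binding, by about four- to sevenfold for type I compounds. Type II compounds bind normally and can still dimerize it. The classes could thus appear dimer-dependent and dimer-independent even with identical requirements, and replication would only make that false contrast more precise.

Budget for validation first. Measure all twelve compounds' affinities for both purified kinase domains, then measure dimerization in cells, extending doses wherever affinity drops. Classify only compounds that bind the mutant normally and fail to dimerize it, setting their replicate numbers from pilot variability. List the others as unresolved.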